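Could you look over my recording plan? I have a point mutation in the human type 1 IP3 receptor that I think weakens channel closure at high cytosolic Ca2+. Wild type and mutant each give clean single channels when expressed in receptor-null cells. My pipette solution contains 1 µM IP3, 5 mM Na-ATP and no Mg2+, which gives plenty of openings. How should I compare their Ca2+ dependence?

Change the ATP first. Free ATP tunes this receptor's Ca2+ sensitivity with an EC50 near 150 µM. Your solution is saturating and can make a defective mutant shut down just like wild type. Changing IP3 will not uncover the difference.

1. Compare genotypes in Mg-free solution with 100 µM Na-ATP and 1 µM IP3. Expect similar peak activity, shifted to higher Ca2+.
2. Test 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+. Concentrate replicates where wild-type activity falls, going higher if needed.
3. Repeat at 5 mM ATP, then confirm any difference at 10 µM IP3.
4. Use a suitable chelator, and recalculate and measure free Ca2+ at each ATP level, since ATP binds Ca2+.
5. Fit each limb of open probability separately with Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p), where A1 and A2 are asymptotes, K is the midpoint and p is the slope.

Higher Po on the falling limb with unchanged activation indicates selectively weakened inhibition. Also check that the mutant stays closed without IP3.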